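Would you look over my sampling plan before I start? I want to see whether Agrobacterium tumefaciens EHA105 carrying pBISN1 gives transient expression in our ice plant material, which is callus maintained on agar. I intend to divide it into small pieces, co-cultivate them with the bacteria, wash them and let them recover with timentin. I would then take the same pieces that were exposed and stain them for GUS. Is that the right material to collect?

Yes, collect and stain the infected pieces. Ice plant callus cells do stain for GUS after infection with this strain and vector, so you will be looking at tissue that can show the result.

The choice of sample needs more thought with seedlings. In those infected at three to five days old, removing the root tip makes staining more frequent, yet the colour appears mainly in the cotyledons and the roots have none. Someone who harvests only the wounded organ there can wrongly decide that transformation failed.

Your material is callus, which has no separate cotyledon, hypocotyl or root to overlook. The tissue you expose is the tissue you examine, and an organ comparison has nothing to compare.

Carry out the co-cultivation, wash and timentin recovery as planned, then put the pieces in the staining solution and inspect them for blue cells. Because the reporter contains an intron, any remaining bacteria cannot produce that signal. Take blue callus as evidence of transient expression, and keep your sampling plan as it stands.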